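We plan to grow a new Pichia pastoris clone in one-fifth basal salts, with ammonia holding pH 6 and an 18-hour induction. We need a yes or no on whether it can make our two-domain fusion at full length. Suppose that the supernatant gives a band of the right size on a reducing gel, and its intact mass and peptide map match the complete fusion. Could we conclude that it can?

A heavily diluted medium makes me ask whether an overlooked nutrient could run short, because underfed cells can seem less capable than they are. Your recipe has only about a fifth of the usual starting ammonium. Such cultures can lose their whole product to sudden proteolysis, possibly through nitrogen starvation, which is why production batches should contain about 5 g/L ammonium chloride from the outset.

To mislead you, though, that loss needs a conclusion that rests on how much protein there is, or on its absence. Yours rests on the presence of an identified, complete chain. Proteases may well have removed some, but they cannot have created the molecules that remain. On that result, report that the clone makes full-length fusion. You would need no supplemented repeat to say so.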